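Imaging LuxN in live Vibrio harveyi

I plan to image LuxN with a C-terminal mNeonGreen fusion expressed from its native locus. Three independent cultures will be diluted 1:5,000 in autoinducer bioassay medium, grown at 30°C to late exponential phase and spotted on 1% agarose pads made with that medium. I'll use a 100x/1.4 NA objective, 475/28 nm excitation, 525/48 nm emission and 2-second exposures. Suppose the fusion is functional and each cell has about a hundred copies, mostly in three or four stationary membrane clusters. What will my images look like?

Let's start with the signal. A hundred copies in three or four clusters gives us roughly 25–30 fluorophores per spot, somewhat fewer after allowing for maturation. With ordinary widefield illumination, we might collect a few hundred photons per molecule in two seconds, so thousands per cluster. Because the clusters are stationary, they won't smear.

Could background imitate them? Flavins and the pad will fluoresce, but mostly diffusely, and this medium is fairly dim. We would need background noise or patchiness to rival a few dozen bright fluorophores concentrated in one spot, which is unlikely.

We should also consider that V. harveyi will be bioluminescent at this density, with emission extending into our filter. As rough estimates, a bright cell emits 10^3–10^4 photons per second throughout its volume, whereas our excited tags together emit 10^5 or more. That adds a faint glow without hiding the clusters. An excitation-off frame and an untagged strain will show the two backgrounds.

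We should therefore see a few distinct, diffraction-limited spots per cell, about 250 nm wide, over a dim cell body. Many will lie along the outline, while those on the upper or lower membrane may look central or slightly blurred. Repeated exposures will gradually bleach them.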